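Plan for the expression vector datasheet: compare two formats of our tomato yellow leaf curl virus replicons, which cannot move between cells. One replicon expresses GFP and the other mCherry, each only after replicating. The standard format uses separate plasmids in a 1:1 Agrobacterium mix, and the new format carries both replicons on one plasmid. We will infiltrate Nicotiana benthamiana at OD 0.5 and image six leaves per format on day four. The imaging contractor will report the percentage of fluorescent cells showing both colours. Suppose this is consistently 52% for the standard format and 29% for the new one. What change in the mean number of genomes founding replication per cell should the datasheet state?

A cell showing both colours needs at least two founders, but a cell showing one colour may have several of the same kind. To turn colours into numbers, we therefore need a model. If founders arise independently and both colours are equally likely, Poisson statistics turn 52% into about 2.3 founders per cell and 29% into about 1.2, counting cells with none. That looks like a halving, so let us see what it depends on.

Movement between cells cannot add colours here, and fluorescence requires replication, so idle input DNA is not being counted. Four days is ample for both proteins to mature. Six leaves giving consistent answers also make chance an unlikely explanation for a 23-point gap. Delivery does differ between formats, but carrying both replicons together should, by itself, make double colours more common.

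Equal likelihood is the weak assumption. A 1:1 mix of similar plasmids makes it reasonable. On one plasmid, however, the replicons occupy different positions, and one may be released or start replicating more readily. Suppose the total stays at 2.3 founders but splits into 1.94 green and 0.36 red. Then 86% of cells are green, 30% are red, and 26% are both. Since 90% are fluorescent, the contractor would report 29%, with no change in founder number at all.

The same images can separate these explanations. A balanced halving gives about 35% green-only and 35% red-only cells, whereas the skewed example gives about 66% and 5%. These counts also let us estimate each colour separately, still assuming independence. The green mean is ln(1 + double/red-only), and the red mean is ln(1 + double/green-only).

State no change in founder number yet, and report only that two-colour cells fell from 52% to 29%. I am confident these percentages cannot establish a halving, although unequal replicon use is only a risk. Have the contractor supply green-only, red-only and double counts for each leaf, then add the two colour means and report the difference between formats as a model-based estimate.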